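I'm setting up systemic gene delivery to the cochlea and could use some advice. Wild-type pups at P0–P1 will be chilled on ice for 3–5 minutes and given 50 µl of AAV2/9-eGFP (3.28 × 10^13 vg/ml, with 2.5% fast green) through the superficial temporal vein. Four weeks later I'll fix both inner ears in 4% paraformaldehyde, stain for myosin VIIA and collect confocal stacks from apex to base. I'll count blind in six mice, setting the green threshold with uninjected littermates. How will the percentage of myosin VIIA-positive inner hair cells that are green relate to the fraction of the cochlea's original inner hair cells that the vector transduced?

The two should be essentially the same. Your percentage will be a good estimate of the fraction of original inner hair cells transduced, meaning those that express detectable eGFP at four weeks.

Inner hair cells have stopped dividing before birth and are not meaningfully replaced, so the cells you count are the ones present at injection. AAV episomes persist in them without dilution, and four weeks is ample for expression. Myosin VIIA labels the cells whether or not they are green, which gives you an independent denominator.

The relationship would break down if the injection, vector or eGFP killed many hair cells, particularly transduced ones. You are giving about 1.6 × 10^12 vg per pup, a large systemic dose, but only a small share reaches the cochlea. The venous route leaves the ear physically untouched, and pups tolerate brief chilling well, so substantial loss is unlikely. It would also take a lot to matter: if 80% were transduced and one in twenty of those died, you would still measure about 79%. Inner hair cells form a single orderly row, so loss large enough to distort the result would show in your stacks as gaps compared with the uninjected littermates. A change in hearing without cell loss would not alter the count.

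Report apex, middle and base separately, since transduction can vary along the cochlea, and average the two ears so that each mouse counts once.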